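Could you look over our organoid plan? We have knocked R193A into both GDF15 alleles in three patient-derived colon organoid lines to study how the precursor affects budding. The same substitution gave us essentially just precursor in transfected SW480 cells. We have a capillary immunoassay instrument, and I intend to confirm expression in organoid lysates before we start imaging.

Check processing in each organoid line first, because hosts differ in their proteases. R193A still yields mature-sized protein in Caco-2, possibly through an untested motif at residues 209–212. Scan the entire precursor for two arginines separated by two residues, and choose an antibody that recognizes the predicted products. Lysates can hide cleavage, so run reduced conditioned medium from edited and parental organoids beside your SW480 control. Compare mature / (mature + precursor) peak areas within each line. Credit budding changes to the precursor alone only where mature protein is negligible.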